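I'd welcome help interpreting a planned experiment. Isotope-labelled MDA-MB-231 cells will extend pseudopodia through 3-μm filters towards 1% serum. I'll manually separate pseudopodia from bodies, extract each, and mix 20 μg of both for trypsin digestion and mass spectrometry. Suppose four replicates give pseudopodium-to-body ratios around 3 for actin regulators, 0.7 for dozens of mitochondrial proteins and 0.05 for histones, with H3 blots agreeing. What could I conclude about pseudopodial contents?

Those ratios would indicate that pseudopodia are enriched about threefold in actin regulators, largely exclude nuclei, and contain substantial mitochondrial material, at about 70% of its share of cell-body protein.

The mitochondrial signal would mislead you if it had leaked from the bodies, but it is too large for that to be a good explanation. You separate the compartments before extracting them, and the histones put carry-over of whole bodies at roughly 5% or less, about fourteenfold too little. Cytoplasm could escape without nuclei, but it would have to supply well over half the protein in the pseudopodial fraction to give 0.7. That is hard to reconcile with reproducible threefold enrichment of actin regulators. Mitochondria are also under about 1 μm wide and readily fit through 3-μm pores.

You could therefore reasonably conclude that these are actin-regulator-rich, essentially nucleus-free protrusions containing mitochondria at a modestly lower proportion than the bodies. Because you mixed equal masses, the ratios describe composition per microgram of protein, not total amounts per cell.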